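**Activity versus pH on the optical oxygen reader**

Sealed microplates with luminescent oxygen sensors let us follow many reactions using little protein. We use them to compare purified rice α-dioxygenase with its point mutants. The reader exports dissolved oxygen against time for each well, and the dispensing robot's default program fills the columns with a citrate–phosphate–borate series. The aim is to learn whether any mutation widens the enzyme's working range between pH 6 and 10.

1. **Replace the default series with individual buffers.** Phosphate can strongly depress α-dioxygenase activity, however oxygen is detected. A blend puts it in every well, and its effect may change with protonation. Dividing by the best well therefore cannot be trusted to restore the curve, and a phosphate-tolerant mutant could appear to have a wider pH range.

2. **Fill the reservoirs with 0.2 M stocks for twofold dilution.** Each 100 mL needs 1.64 g anhydrous sodium acetate (pH 6, HCl), 2.42 g Tris base (pH 7–9, HCl) or 1.50 g glycine (pH 9–10, NaOH). Adjust them at 25 °C and read at that temperature, since Tris shifts with warming.

3. **Give every variant reference wells in Tris at pH 7.** Use 2 mM myristic acid and 1% (v/v) Triton X-100 throughout, as omitting detergent lowers rates.

4. **Assign pH 9 to two columns.** Put Tris in one and glycine in the other, so that buffer identity can be distinguished from pH.

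5. **Screen substitutes in spare wells.** Leave out PIPES, HEPES and MOPS initially because they may inhibit, and do not assume MES or TAPS is harmless. Spike a concentration series into the reference mixture, keeping pH and ionic strength equal. A progressive drop exceeding well-to-well scatter disqualifies the buffer. Knowledge of this family is limited, so include each variant.

6. **Probe the wells before sealing and after reading.** The pH is weakly held by acetate at 6 and Tris at 7, and poorly held by either at 6.5.

7. **Graph initial slopes with one line per buffer.** Keep any step visible, and repeat sharp peaks in a second buffer. Remember that fatty acid is less available at the acidic end. Return to the robot's blend only if it reproduces the individual-buffer rates across the whole range.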